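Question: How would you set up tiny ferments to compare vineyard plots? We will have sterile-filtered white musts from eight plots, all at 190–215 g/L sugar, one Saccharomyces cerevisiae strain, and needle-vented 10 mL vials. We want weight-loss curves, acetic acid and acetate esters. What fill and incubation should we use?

Best answer: Sugar stress is the familiar worry, but those concentrations are routine for wine yeast. Think instead about the large surface that a miniature vented culture has for its volume. Any agitation there can bring in enough air to alter metabolism, by an amount that varies between vessels.

If you shake, oxygen will probably blur the differences between plots, and every must could seem poorer in aroma, with higher alcohol acetates roughly halved at 5 mL.

Use 5 mL, inoculate at 2 × 10⁶ viable cells/mL, vent through a 26G needle, and leave the vials still at 24 °C. Replicates agree best that way. Shaking this fill generally depresses acetic acid, whereas shaking 3 mL can raise it and acetaldehyde well beyond ordinary wine, with no warning in the mean CO2 curves. Findings vary among labs, so first run one must static and shaken, six vials each, and compare the scatter for every trait.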